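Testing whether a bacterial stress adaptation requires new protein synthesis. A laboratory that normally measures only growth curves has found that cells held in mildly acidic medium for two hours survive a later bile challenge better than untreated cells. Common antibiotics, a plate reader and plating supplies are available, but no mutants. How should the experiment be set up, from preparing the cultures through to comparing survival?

Block translation with chloramphenicol during the acid exposure, wash it out, and see whether bile protection disappears.

First use the plate reader to find the lowest concentration that stops growth, typically 10 to 100 µg/mL. Check by plating that it causes little killing over two hours at either pH. Also choose a bile dose leaving about 0.1 to 10% of unadapted cells alive.

- Grow at least three independent cultures to mid-log phase, around OD600 0.3.
- Split each four ways into neutral and acidic medium, each with drug or solvent alone. Add the drug ten minutes before acidifying, then hold for two hours.
- Wash twice in neutral medium, match densities, and immediately challenge with bile at the same pH for all groups.
- Plate serial dilutions just before adding bile and after 30 and 60 minutes. Use colony counts, because turbidity doesn't measure survival.

Calculate each group's log reduction from its own starting count, then compare the acid benefit with and without drug. Losing that benefit supports a need for new protein, while retaining it suggests existing machinery suffices, provided translation was blocked.

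The neutral culture with drug matters because growth arrest alone can alter bile tolerance. Confirm with tetracycline, and try adding drug only after adaptation, which should leave protection intact.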